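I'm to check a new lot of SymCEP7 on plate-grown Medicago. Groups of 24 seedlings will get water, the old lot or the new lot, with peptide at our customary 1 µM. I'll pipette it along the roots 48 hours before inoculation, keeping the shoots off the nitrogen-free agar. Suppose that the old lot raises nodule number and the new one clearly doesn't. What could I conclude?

I'd be interpreting a null at one inherited concentration. That can mislead when a new delivery route avoids a barrier and makes the familiar dose excessive. This is probably why SymCEP7 on petioles promotes nodulation at 10 pM to 10 nM, yet fails at 100 nM and inhibits at 1 µM.

But that requires a shortcut, and my peptide still goes onto roots, outside the endodermis. There, 1 µM and two days' lead are appropriate. I could conclude that the new lot, as prepared, is less active than the old. I'll run the comparison at 1 µM as planned.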